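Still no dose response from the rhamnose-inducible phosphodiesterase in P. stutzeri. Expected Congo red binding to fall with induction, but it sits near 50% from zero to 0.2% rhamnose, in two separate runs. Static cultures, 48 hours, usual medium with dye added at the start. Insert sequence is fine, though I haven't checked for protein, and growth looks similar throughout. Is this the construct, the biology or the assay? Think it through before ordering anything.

My first suspect is the assay, although I can't clear the construct without evidence of expression. Dye present for 48 static hours gives a cumulative reading, and a phosphodiesterase won't necessarily remove matrix already made. That 50% could also be mostly background from cell surfaces or precipitation. If the usual medium includes gentamicin for the plasmid, it can precipitate Congo red, which pellets with the cells and reads as binding at every rhamnose dose. I'll spin incubated cell-free dye medium with and without each additive, and compare it with its starting absorbance. If gentamicin brings the dye down, I'll keep it in the starters only, wash them, and check plasmid retention at 48 hours by plating with and without it. Subtracting a gentamicin blank isn't reliable, because less dye is left to bind. If selection must stay on, the dye has to go in after growth and washing.

The construct comes next, and could be either always off or already on. I'll check that the vector carries rhaS and rhaR, since I can't count on the host to activate the promoter. Alternatively, leaky expression may have lowered binding as far as it can go at zero rhamnose. An empty vector that binds clearly more would reveal that, and would call for a weaker ribosome binding site or a single-copy construct.

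One experiment covers most of this. I'll grow empty vector and construct without dye at 0, 0.02 and 0.2% rhamnose, inducing from the starter onwards, and sample at about 8, 24 and 48 hours. Washed cells get an hour in buffer with 40 µg/mL Congo red, then I'll read the supernatants at 490 nm and normalise to cell protein. Running half the biomass too will show whether binding tracks the amount of material. A matrix-negative strain, if there's one in the freezer, gives me the floor.

Alongside, I'll run 0.3% swim agar and crystal violet with and without rhamnose, since lower c-di-GMP should generally increase swimming and reduce attachment. If those shift while Congo red stays flat, the enzyme works and the dye is reporting something it doesn't control here, so I'll switch readouts. If nothing shifts, I'll blot for protein if it's tagged, or test the promoter with a borrowed reporter.

Biology becomes the leading explanation only once expression is confirmed. Then I'd borrow a proven phosphodiesterase, such as PA2133 or YhjH, to separate an inactive enzyme from an unresponsive matrix. Nothing needs ordering yet.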